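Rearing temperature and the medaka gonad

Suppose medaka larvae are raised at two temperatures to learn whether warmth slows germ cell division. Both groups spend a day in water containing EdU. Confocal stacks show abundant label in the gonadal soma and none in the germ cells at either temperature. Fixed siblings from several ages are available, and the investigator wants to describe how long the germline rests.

The only evidence that the assay worked comes from somatic cells. In larval zebrafish, these can label strongly while multiplying germ cells beside them stay blank. Reports vary between laboratories, and whether medaka behave similarly needs checking.

Begin by counting germ cells in the fixed siblings. If numbers rise across the labeling period, zero labeling means that the assay failed.

Next, stain for phospho-histone H3 (pHH3), an endogenous mark that requires no uptake. Incubate permeabilized, blocked larvae with mouse anti-pHH3 and a rabbit antibody recognizing medaka Vasa. Develop pHH3 with an HRP-conjugated secondary and fluorescent tyramide, and Vasa with a fluorescent secondary. Titrate digestion, antibody and tyramide time against a no-primary control, then hold them constant.

Image entire gonads at steps of 5 µm or less. Include germ cells with signal throughout the nucleus, because counting only metaphase and anaphase figures misses prophase. Compare 100 × positive germ cells / all germ cells at matched developmental stages, since temperature alters development. Amplification might also reveal G2 cells, so treat the percentage as a relative index.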